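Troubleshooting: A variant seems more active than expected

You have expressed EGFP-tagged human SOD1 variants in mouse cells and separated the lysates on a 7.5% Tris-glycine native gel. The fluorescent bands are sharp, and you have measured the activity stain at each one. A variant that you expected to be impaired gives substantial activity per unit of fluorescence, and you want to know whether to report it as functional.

Calling the variant functional may credit it with the mouse enzyme's work. Endogenous SOD1 is nonfluorescent and runs too close to SOD1-EGFP here for reliable densitometry.

Inspect an untransfected lane for clearing at the fusion's height, and remake the activity constructs with tdTomato. Retain EGFP for imaging and denaturing Westerns. Evidence for this fix comes from one cell line and gel system, so require that untransfected and inactive-fusion controls show no clearing at the new positions, altering gel percentage or run time as needed. Then recalculate clearing per fluorescence without the host band.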